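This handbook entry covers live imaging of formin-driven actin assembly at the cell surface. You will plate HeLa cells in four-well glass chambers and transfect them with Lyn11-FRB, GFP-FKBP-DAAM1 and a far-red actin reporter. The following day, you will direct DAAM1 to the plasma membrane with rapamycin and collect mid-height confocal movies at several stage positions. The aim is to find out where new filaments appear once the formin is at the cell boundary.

1. Photograph both channels before treatment, so that each cell has its own reference.
2. Give the test wells 1 µM rapamycin and 500 nM latrunculin A at the same time. This is the step that matters most. Unless actin is depolymerized, very little DAAM1 relocates within an hour, and it can wrongly seem inactive. Avoid substituting a day in rapamycin, which appears to be toxic.
3. Give the control wells latrunculin without rapamycin, because you will need to see what normal recovery looks like.
4. Revisit each position about every 30 seconds. Actin collapses into small foci that last only around five minutes in rapamycin.
5. Use those foci, together with distinct membrane GFP, as a convenient signal to wash. Allow 15–20 minutes, and don't wait for the cytoplasm to empty, since it may not.
6. Wash all wells into latrunculin-free medium so that filaments can grow, keeping 1 µM rapamycin in the test wells only.
7. Resume imaging immediately to catch early growth. Score the peripheral gain and central loss of actin against the cytoplasmic network that the controls rebuild.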